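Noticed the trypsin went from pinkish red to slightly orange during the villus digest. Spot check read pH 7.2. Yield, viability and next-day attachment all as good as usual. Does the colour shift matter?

No, that's just phenol red registering slight acidification from the tissue. Trypsin works well at pH 7.2, and your normal yield, viability and attachment confirm the digest was fine, so carry on as usual.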